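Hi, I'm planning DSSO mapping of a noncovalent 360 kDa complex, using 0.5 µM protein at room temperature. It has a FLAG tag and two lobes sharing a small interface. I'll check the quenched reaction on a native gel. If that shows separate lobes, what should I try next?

Hold on to that batch. You'd be inferring what was bound from what survives a separation, and loose partners often go missing on the way. The enzyme complex formate hydrogenlyase stays active when purified without oxygen in an atmosphere containing hydrogen, yet sheds a subunit, possibly because hydrogen weakens its attachment.

Your lobes might likewise part only during electrophoresis, perhaps loosened by lysine modification. You would then write off a complex that was still assembled.

Try size-exclusion chromatography next. Load treated and untreated protein at similar concentrations in physiological buffer, on a column resolving 180, 360 and 720 kDa. If they elute alike, digest the treated peak whatever the gel shows. If some has really dissociated, keep the well-resolved intact fractions. Few links between lobes needn't mean failed chemistry with so small an interface.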